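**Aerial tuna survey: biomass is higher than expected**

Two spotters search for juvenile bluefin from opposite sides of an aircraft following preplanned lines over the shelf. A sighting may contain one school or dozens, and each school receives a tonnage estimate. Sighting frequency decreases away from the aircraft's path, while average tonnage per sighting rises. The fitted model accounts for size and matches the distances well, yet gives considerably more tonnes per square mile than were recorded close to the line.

**What may be wrong:** A cluster lying across the path can be reported in two parts, one per spotter. The same cluster miles away is reported once. The model then restores supposedly missed fish that are already in the log, multiplying biomass by the biomass-weighted mean of 1/p, where p is fitted detection probability.

**How to tell:** Cut distance into equal bands and plot all schools and all tonnes in each, by season and combined. Let these totals decide, since they survive any regrouping. Check by transect bootstrap that a few giant clusters are not masking a slope.

**If totals are flat:** Switch to a strip transect, D = ΣB/(2wL). Here w is the limit of the flat range, ΣB is tonnage within it and L is distance searched. Including whole clusters that overlap the edge inflates absolute density.

**If totals decrease:** Reduce w, or fit detection to schools with their biomass as a covariate.

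**Reporting:** Present a relative index. Validation against true abundance is lacking, so choose w from your own records and test its stability with narrower strips.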